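How long does a description of a sample stay true? Protein droplets that form after removal of a solubility tag may dissolve readily in arginine at one hour, yet resist it a day later. Nothing has been added; they have matured.

A drug metabolite detectable in freshly thawed plasma may be absent after prolonged extraction, probably having decomposed into a related compound. By different routes, both samples outlive their descriptions.

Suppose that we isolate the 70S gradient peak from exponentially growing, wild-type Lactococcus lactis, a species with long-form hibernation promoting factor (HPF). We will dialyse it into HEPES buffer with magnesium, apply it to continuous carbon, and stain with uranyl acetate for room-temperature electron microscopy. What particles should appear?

Here too, the description predates a waiting period in which molecules can react. Monomers are the counterpart of the young droplets or original metabolite, and dimers are the later form, probably arising when a ribosome bearing dimeric HPF binds an empty one. An observer expecting only monomers might blame the stain and reject useful material.

Such fractions can show abundant true 100S dimers by cryo-EM, so they cannot be assumed dimer-free. A mixture is plausible in stain too, but needs checking. Average the pairs to look for a recurring 30S–30S junction, and sediment the dialysed sample again. A 100S peak would show that pairing precedes staining. Keep the fraction as a candidate source of dimers, and use an HPF-free strain for any negative control.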